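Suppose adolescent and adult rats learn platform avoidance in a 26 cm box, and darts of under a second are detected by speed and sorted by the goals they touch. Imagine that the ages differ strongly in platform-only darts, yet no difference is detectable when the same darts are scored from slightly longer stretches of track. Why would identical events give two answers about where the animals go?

Start with how a label is made. Speed rises through the threshold at time a and falls below it at b. The label is the set of goals touched in that interval, Z(a, b). Everything outside the interval is discarded.

The interval from a − 1 s to b + 1 s contains the original, so Z(a − 1, b + 1) contains Z(a, b). A platform-only dart can therefore become "both", and a "neither" dart can gain goals, but no dart can lose one.

It follows that each group's new platform-only share equals its old share, minus the share moving to "both", plus the share arriving from "neither". When those flows differ between groups, the gap changes. In this task, large gaps can become undetectable and new ones can appear.

The algebra does not identify the behaviour responsible. Darts might be fast fragments of longer trips, or the wider interval might collect separate movements. Either would add goals.

Hence compute both sets for every dart, compare ages under each, and report both, noting what changes. Reserve "trip" for movement that the track confirms is unbroken between goals.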